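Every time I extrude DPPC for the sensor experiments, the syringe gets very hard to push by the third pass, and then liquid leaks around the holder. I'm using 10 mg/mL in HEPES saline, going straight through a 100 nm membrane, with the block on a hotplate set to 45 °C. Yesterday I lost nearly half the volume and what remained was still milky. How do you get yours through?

Your lipid is most likely too cold. DPPC melts at 41 °C, and a hotplate set to 45 °C can easily leave the membrane and syringes below that. Gel-phase lipid clogs the pores, and the pressure forces liquid past the seals.

1. Bring the block itself to 55 to 60 °C, checked with a thermometer. Let the loaded syringes warm in it for ten minutes, under a foil cover.
2. Hydrate the film at that temperature for 30 to 60 minutes with vortexing, then do five freeze-thaw cycles to break up the multilamellar material.
3. Dilute to 2 to 5 mg/mL, which clogs less and is plenty for sensor work.
4. Fit a fresh membrane and wetted supports, then pass warm buffer through. If buffer alone leaks, check the seating and replace any damaged O-rings before risking lipid.
5. Make 21 slow passes, finishing in the opposite syringe so that unextruded material stays behind. It should get easier as you go. If resistance rises, stop and change the membrane.

If it is still stiff when properly hot, go through 400 nm and 200 nm membranes first. The result should be translucent and slightly bluish. A milky sample that suddenly pushes easily usually means a torn membrane.

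Check the size by DLS and use the vesicles that day, since DPPC tends to aggregate after cooling.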